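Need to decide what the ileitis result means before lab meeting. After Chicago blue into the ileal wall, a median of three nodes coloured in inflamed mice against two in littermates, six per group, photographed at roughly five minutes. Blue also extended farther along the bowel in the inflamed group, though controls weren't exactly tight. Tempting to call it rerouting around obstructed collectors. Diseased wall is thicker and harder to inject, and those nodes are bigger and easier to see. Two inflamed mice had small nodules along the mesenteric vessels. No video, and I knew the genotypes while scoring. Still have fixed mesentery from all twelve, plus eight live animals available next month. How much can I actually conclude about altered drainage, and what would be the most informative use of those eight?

You can say that dye distribution appeared broader in inflamed mice, but you haven't shown obstruction or rerouting. Chicago blue can spread along the bowel and node chain within minutes even in healthy mice, which fits your loose controls and can inflate node counts. A one-node difference, scored unblinded with six per group, could easily reflect that spread, injection differences or more visible nodes. If it is real, increased flow through expanded lymphatics would also explain it. I'd present it as a pilot observation.

Before the meeting, have someone rescore coded photographs, with the bowel masked for node counts. Then stain the twelve mesenteries as whole mounts for Prox1, smooth muscle actin, B220 and CD3. The nodules could be tertiary lymphoid organs, which can impair drainage and cause backflow in TNF-driven mouse ileitis. Check whether they sit on collectors, particularly at valves, with dilation upstream.

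I'd use all eight live mice for video of the drainage route, ideally four inflamed and four littermates. Inject 10 µL of Chinese calligraphy ink (such as AMI) under the serosa, at a fixed distance from the caecum. It stays local and normally marks the node within seconds, whereas India ink may not drain. Brands may differ, so first confirm a compact deposit and a dark node within a minute in a spare healthy mouse. Uptake from inflamed wall is less certain, so ink that never enters a collector doesn't prove obstruction. The fallback is about 1 µL of 2,000 kDa FITC-dextran at 10 mg/mL through a glass micropipette, which stays within lymphatics better than small dyes. If the thick wall defeats you, use the most distal Peyer's patch, keeping the site and tracer the same in all animals. Keep the loop warm and moist, and record from before injection for 20 minutes. Practise on spare carcasses and define a failed injection beforehand.

Make the primary outcome whether tracer stalls and takes a detour, scored blind per mouse, with node arrival time and nodes marked at one minute as secondary measures. Hold-up with reflux and collateral filling supports rerouting. Faster passage along normal routes suggests increased flow, while a halo around collectors suggests leakage. If the groups look alike, dye spread or technique becomes the likelier explanation, although four per group can only reveal large effects.

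Finally, map each imaged segment and fix it pinned flat. Finding a lesion exactly where tracer stopped and diverted would be your strongest evidence.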